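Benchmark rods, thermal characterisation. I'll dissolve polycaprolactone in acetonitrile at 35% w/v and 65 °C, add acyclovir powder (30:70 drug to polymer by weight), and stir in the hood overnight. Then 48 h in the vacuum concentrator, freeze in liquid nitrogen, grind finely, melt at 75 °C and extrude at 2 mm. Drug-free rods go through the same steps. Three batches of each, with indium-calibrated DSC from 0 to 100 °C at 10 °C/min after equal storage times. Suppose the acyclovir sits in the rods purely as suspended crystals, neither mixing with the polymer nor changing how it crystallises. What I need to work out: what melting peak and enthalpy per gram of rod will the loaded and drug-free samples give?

Acyclovir melts at around 250 °C, so only the polycaprolactone melts in this scan. With the drug acting as an inert filler, the peak position is set by the polymer crystals and its area by the polymer's mass fraction.

Residual acetonitrile could depress the peak, but little should survive 48 hours under vacuum followed by grinding and melting. Neutral acetonitrile at 65 °C should not appreciably cleave the chains. Any crystal damage from freezing and grinding is erased at 75 °C, and both sets then share the same storage history.

Water deserves a thought because acyclovir is commonly supplied as a hydrate containing about 5% water, and cold powder can collect condensation. Hydrate water would be at most roughly 1.5% of the rod, changing the polymer fraction very little. Its evaporation could absorb appreciable heat, but loss from embedded crystals should be slow and broad, mainly bending the baseline beneath a much sharper melting peak. Sealed pans and consistent integration limits keep this small.

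Crystals could also settle during processing, shifting the drug content of a small DSC specimen. Fine grinding remixes the material and the viscous melt limits further separation, so this should add only modest scatter.

Both samples should therefore peak at essentially the same temperature, roughly 55–62 °C, with the loaded rods giving 70% of the drug-free enthalpy per gram of rod. As a rough estimate, 70–80 J/g for drug-free rods would correspond to 49–56 J/g for loaded ones. Dividing the loaded value by 0.70 should recover the drug-free value, indicating unchanged polymer crystallinity.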